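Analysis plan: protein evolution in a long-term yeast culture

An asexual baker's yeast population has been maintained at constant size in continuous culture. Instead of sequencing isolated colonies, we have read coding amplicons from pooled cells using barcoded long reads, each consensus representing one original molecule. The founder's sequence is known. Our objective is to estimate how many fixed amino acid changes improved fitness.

We will diagnose the selective regime before discarding any common variant. Asexual sweeps fix weakly deleterious mutations, and removing high-frequency polymorphisms hides this, usually inflating apparent adaptation.

With R = non-synonymous variants/(synonymous variants + 1), the adaptive count equals non-synonymous fixations − R × synonymous fixations. A clear decline in R from below 15% to 15–75% derived frequency, alongside a positive mid-window count, will indicate hitchhiking. We will then retain all segregating variants from 15% upward. If clonal interference dominates instead, we will stop at 75%. If background selection dominates, we will flag both counts as potentially severe underestimates. Both will be reported.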